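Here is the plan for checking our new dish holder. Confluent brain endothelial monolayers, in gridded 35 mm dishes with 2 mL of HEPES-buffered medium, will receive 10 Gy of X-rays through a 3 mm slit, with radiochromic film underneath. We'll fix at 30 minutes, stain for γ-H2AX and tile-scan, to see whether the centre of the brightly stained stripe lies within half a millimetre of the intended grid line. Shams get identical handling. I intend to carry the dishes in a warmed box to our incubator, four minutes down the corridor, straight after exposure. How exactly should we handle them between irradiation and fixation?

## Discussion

You want the beam's position relative to the grid, and you will record the centre of a stained stripe, so handling matters only if it can shift or obscure that centre. The breaks form during exposure, in cells attached to the same dish that carries the grid. Confluent endothelial cells will move a negligible distance in 30 minutes compared with your half-millimetre tolerance.

Carrying will stir the medium, which could spread signals from irradiated cells and raise γ-H2AX outside the stripe. That might matter if you were measuring faint damage beyond the field edge. Here, though, 10 Gy produces hundreds of double-strand breaks per nucleus, and I would expect any bystander response to be far too weak to displace such a bright band. Scatter and penumbra will soften its edges, but roughly symmetrically, and the film will show the field actually delivered.

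Could the walk weaken the signal? HEPES should hold the pH for four minutes, and the warmed box limits cooling. A small temperature dip would slightly slow phosphorylation across the dish without moving the stripe, and 30 minutes is around the peak response anyway. Gentle carrying is unlikely to detach a confluent monolayer, and your shams would reveal staining caused by handling. Even the dish shifting in the box is harmless, because cells and grid travel together.

I am confident you can go ahead as planned. Carry the dishes lidded and level in the box at about 37 °C, leave the same 2 mL of medium on them, and keep them in the incubator until 30 minutes after the end of exposure. Then rinse and fix as you normally would, with the shams alongside.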